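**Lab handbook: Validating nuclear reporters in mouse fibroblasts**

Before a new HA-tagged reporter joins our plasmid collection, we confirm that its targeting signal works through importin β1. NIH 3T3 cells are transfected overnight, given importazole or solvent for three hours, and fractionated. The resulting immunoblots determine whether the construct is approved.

1. Run a non-nuclear HA construct with the same promoter through both treatments. Importazole can reduce plasmid-expressed protein within hours, and this control estimates that reduction.
2. Quantify both fractions, normalizing nuclei to lamin and cytosol to GAPDH. Even with import blocked, both may weaken.
3. Approve only reporters whose proportional nuclear loss repeatedly exceeds their own and the control's cytosolic loss. Matching losses suggest there is simply less protein.
4. Blot treated and untreated whole lysates of both constructs. The reduction varies between labs, may be absent in fibroblasts, and need not affect both proteins equally.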